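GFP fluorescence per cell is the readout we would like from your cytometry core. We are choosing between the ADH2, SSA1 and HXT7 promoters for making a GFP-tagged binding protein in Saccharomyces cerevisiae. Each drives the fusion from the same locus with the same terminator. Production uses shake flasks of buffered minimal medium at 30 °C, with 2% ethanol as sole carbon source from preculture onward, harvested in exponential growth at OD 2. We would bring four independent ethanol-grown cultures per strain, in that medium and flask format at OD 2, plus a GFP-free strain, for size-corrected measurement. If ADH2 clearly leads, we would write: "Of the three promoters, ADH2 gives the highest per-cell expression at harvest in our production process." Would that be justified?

The statement requires that the measured cultures represent production at harvest, that fluorescence ranks expression fairly, and that the lead exceeds culture-to-culture variation.

The first requirement matters because all three promoters respond to physiological state. ADH2 is repressed by glucose, HXT7 is strongly expressed when glucose is low, and SSA1 responds to stress and growth phase. A ranking obtained in one condition could therefore reverse in another. Here, however, production uses ethanol from preculture onward, and the test cultures share its carbon source, medium, flask format and harvest density. There is no glucose phase or diauxic shift for the measurement to miss. Ethanol evaporation and aeration may affect expression, but they are part of the production process too.

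The second requirement concerns the reporter. All three strains make the same fusion from the same locus with the same terminator, so intrinsic brightness and maturation chemistry are shared. GFP needs oxygen to mature, but cells growing exponentially on ethanol are necessarily respiring. Maturation is also fast compared with a doubling time of several hours, so modest growth differences should change the immature fraction too little to create a clear lead. Different untranslated leaders could alter translation, but that is part of what each promoter construct delivers. Fluorescence does not establish binding activity or yield per flask, and the sentence claims neither.

Cell size and background could still mislead. Size correction prevents a strain from winning merely by having larger cells, and the GFP-free strain measures autofluorescence. Because the fusion itself is measured, any burden from making the protein is already included in the comparison.

For the third requirement, four independent cultures per strain provide the appropriate replication. A clear lead means separation among those culture-level values, which is sufficient for ranking three constructs.

None of these risks undermines a claim limited to these promoters, this process and this harvest point. The measurement should go ahead as planned, and if ADH2 clearly leads, the proposed sentence is justified.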